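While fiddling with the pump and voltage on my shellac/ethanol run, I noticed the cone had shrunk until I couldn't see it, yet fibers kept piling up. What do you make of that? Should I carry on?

Carry on, provided the fibers look good. Most likely the field is drawing solution away as fast as the pump supplies it, so the cone has become tiny or retreated into the needle, where it can still feed a jet.

Catch a sample on a glass slide and compare it with your earlier fibers under the microscope. If they match and deposition is steady, note the settings and leave them alone.

If the jet pulses or the diameters scatter, lower the voltage by 0.5 to 1 kV at a time until a small cone returns, or raise the flow by 10 to 20%. If output dwindles, suspect dried shellac, since ethanol evaporates quickly. Switch off and discharge the high voltage, then wipe the tip with ethanol.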